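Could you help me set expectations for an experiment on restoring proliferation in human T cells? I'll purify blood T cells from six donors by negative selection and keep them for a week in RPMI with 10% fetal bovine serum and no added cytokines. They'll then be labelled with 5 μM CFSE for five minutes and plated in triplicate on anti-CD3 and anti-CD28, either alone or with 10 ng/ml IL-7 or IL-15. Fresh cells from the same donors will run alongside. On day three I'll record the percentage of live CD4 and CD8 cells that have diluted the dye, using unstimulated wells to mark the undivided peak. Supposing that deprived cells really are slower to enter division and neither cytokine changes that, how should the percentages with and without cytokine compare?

The percentages should be about the same with IL-7, IL-15 or neither, in both CD4 and CD8 cells, and all three deprived conditions should fall below the corresponding fresh cells.

By day three, stimulated T cells have completed only their first few divisions, so the fraction with diluted CFSE depends strongly on when they started. An unchanged delay should leave a similarly large undivided peak.

Since you are scoring live cells, could the cytokines shift the percentage through survival alone? They would need to favour divided or undivided cells strongly. However, they are added only after the week of deprivation, so every well starts with the same survivors, and CD3/CD28 stimulation already supplies survival signals and IL-2. As a rough illustration, preserving 20% more undivided cells would move a reading of 50% only to 45%.

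Average the triplicates and compare conditions within each of the six donors. You may recover more live cells with cytokine, but expect the gap from fresh cells to remain.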